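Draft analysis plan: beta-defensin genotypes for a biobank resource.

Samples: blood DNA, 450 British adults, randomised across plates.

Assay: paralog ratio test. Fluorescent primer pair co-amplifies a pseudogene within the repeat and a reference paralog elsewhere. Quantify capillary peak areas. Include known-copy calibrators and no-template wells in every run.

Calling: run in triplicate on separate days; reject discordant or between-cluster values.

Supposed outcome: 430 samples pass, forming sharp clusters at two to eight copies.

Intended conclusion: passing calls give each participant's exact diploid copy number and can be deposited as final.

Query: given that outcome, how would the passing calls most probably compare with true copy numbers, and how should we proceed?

Sharp clusters and agreeing triplicates tell me the assay is precise, and the calibrators should anchor the scale. Randomisation and separate days make plate effects a small worry, while blood DNA avoids cell line artefacts. Resolving seven from eight copies is harder than two from three, but the stated clustering suggests that is under control.

What could be wrong and still land on an integer? The ratio counts amplifiable pseudogene copies against a reference assumed to contribute exactly two. Pseudogenes tolerate sequence changes, and each repeat copy can carry its own variants. If a mismatch under a primer silences one copy, a person with five copies reads as a clean four. If one reference allele fails, a person with three reads as six. Both errors would repeat on all three days, and calibrators from other people would not reveal them. Rejecting intermediate values catches some partial amplification failures, but complete dropout passes straight through.

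With 430 people carrying roughly four copies each, I am sampling about 1,700 repeats plus 860 reference alleles. Even uncommon variants have plenty of opportunity to appear, and one primer pair gives me no way to recognise them. That might be tolerable for describing a population distribution, but the claim here is exactness for every participant.

I therefore expect most passing calls to be right, with a minority reproducibly wrong, usually one copy too low and occasionally much too high. My guess is a few percent, though I am much surer of the mechanism than of its frequency here.

I would hold the calls as provisional and type all samples with an independent assay covering several sites in the repeat and several references, such as multiplex ligation-dependent probe amplification. Where the methods disagree, I would sequence the primer sites in both paralogs. Only concordant or resolved calls should be deposited as final.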